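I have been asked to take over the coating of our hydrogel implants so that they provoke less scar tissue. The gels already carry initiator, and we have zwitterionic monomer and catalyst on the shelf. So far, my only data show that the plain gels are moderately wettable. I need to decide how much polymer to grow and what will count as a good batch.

My instinct is to grow plenty and look for perfect wetting, but a micrometre brush can roughen the gel and scar far worse than leaving it bare. I need about ten repeat units. Since length is roughly conversion × [monomer]/[free initiator], I will add one sacrificial initiator per ten monomers. A good batch will show chemical evidence of grafting and be no rougher than plain gel by profilometry, even if its contact angle hardly moves. Roughness is not proven to be the cause, so I still need to compare capsules with bare controls in animals.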